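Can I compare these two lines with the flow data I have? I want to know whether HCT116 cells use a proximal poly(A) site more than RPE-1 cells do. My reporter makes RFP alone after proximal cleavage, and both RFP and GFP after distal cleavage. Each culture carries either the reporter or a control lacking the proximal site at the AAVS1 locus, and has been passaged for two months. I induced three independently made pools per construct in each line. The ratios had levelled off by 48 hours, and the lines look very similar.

**Best answer:** Yes, go ahead with the usual analysis.

Similar readings deserve suspicion when they come from transiently transfected plasmid. That format can hide a real difference between lines even while responding properly to site strength and inhibitors, and the remedy is to integrate the reporter, for example with piggyBac. Yours already sits in the genome at AAVS1, and two months of passaging will have diluted out any free plasmid. You have nothing to rebuild.

Gate on RFP-positive cells and take the median log2(RFP/GFP) for each pool. Subtract the average of the control pools from the same line, which corrects for differences in translation. A higher corrected value means more proximal usage. Then report the difference between the two line means with a confidence interval, counting each pool as one replicate, so that you have three per line.

If the interval is narrow and includes zero, conclude that the lines use this site to a similar degree. As with any single reporter, a claim about their genes in general would need endogenous isoform measurements.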